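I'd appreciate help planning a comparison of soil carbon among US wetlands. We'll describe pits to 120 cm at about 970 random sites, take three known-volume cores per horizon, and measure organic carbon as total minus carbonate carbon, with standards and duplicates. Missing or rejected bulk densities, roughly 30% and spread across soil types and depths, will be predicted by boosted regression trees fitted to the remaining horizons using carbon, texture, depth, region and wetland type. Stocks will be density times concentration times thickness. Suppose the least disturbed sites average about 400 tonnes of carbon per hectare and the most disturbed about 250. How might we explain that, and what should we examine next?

My first thought is that drainage and cultivation expose wetland carbon to oxidation, but I want to see what else could produce 150 tonnes per hectare.

Could the predicted densities do it? If they cover about 30% of the stock, even a systematic 20% overestimate confined to the least disturbed sites would add only roughly 25 tonnes. Density is strongly related to carbon content, the gaps are spread across soils and depths, and random errors will largely average out. I don't think this explains the difference.

Which wetlands get disturbed matters more. Remote, cool peatlands can hold several times the carbon of mineral wetlands in farming regions. With illustrative stocks of 700 and 200 tonnes, a peatland share of 40% against 10% gives exactly 400 against 250, without any loss.

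I also wonder about the fixed depth. Compaction packs more soil into 120 cm, and subsidence brings deeper material into the pit. That tends to hide losses, so it is unlikely to have created this gap.

I would read the result as a real difference in stocks, probably reflecting both carbon loss and the preferential disturbance of wetlands that were poorer in carbon to begin with. Next I would compare disturbance classes within region, wetland type and landscape setting, using the survey weights, then examine depth profiles and equivalent mineral soil mass against drainage and farming history. Cross-validating densities by whole site would quantify their uncertainty. A deficit that persists in matched wetlands and grows with drainage would support loss, but I wouldn't report the full 150 tonnes as emitted carbon.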